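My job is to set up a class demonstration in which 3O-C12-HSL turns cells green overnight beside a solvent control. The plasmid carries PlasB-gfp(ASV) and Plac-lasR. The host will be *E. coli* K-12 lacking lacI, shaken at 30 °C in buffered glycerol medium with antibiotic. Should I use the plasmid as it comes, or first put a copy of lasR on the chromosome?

Plasmid loss overnight needn't bother me, since selection stays on. What gives me pause is that all the receptor comes from one engineered cassette. When a host reads such a cassette's promoter poorly, everything downstream stays off, however much signal arrives.

That can happen with Plac-lasR in *Pseudomonas aeruginosa*, where it may yield no detectable LasR activity, probably from poor expression. Reports conflict, so in that species I would use a ΔlasI host retaining its own lasR until I had checked complementation.

But that explanation needs a host in which lac is weak, and mine is the promoter's native organism. There is no LacI to repress it and no glucose to turn it down, which are textbook conditions for lac expression. A chromosomal copy would cost cloning time and solve nothing. I'll transform the plasmid as it comes and set up the two cultures.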